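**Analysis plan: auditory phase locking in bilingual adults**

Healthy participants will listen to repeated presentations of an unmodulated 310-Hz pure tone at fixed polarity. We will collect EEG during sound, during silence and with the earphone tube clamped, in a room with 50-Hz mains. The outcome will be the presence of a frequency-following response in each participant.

A hasty analysis that added targets on either side of 310 Hz would only give noise more chances to pass. Such targets matter with amplitude-modulated tones, where slim evidence shows that healthy listeners occasionally pass at the upper sideband alone. Our tone is unmodulated, so it has no modulation sidebands.

We will therefore average trials in time, take the spectrum, and use the silent and clamped recordings to check false positives and leakage. Each participant will be scored as detected or not detected at 310 Hz only.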